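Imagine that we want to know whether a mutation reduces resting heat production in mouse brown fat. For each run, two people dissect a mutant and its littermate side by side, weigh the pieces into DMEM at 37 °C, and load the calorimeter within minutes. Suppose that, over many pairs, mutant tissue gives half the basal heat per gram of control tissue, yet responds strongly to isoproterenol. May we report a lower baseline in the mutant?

Dismissing this as a storage artifact would throw away a real difference. The pattern is familiar, of course: mouse brown fat held for six hours on ice, even in BIOPS buffer, loses about half its basal heat and still answers isoproterenol vigorously. But that takes cold holding, and our pieces go from the animal to warm medium to the instrument in minutes. They are never chilled. So we read the data in the ordinary way, comparing blank-subtracted heat per gram, and report that the mutant's brown fat has lower basal output.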